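A hasty reader, seeing a defect after gene knockdown with the fly driver moody-GAL4, would blame the brain's surface glia. That is the population this genetic switch is known for targeting. In young larvae, however, it also operates in many deeper glia, so either group could be responsible.

In general, a tool named for one cell type may reach several at another stage or under other conditions, and the named type gets all the credit.

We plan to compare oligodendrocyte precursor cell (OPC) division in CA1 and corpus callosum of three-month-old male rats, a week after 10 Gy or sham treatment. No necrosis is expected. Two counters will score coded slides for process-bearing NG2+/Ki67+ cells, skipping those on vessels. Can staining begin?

Once again, one label defines a population in an unfamiliar state, so anything sharing it will be absorbed into the result.

| Role | Fly | Rat |
|---|---|---|
| Label | moody-GAL4 | NG2 |
| Setting | Early larva | Irradiated brain |
| Intended cells | Surface glia | OPCs |
| Also selected | Deeper glia | Dividing microglia |
| Risk | Misplaced gene function | Overstated OPC division |

Unlike the fly's glia, these two populations are intermingled, so position cannot separate them. Another stain must do it.

**What to know:** Even in unlesioned tissue, dividing microglia can label for NG2 while keeping their branches. In eight-month-old rats they become about eight times as numerous a week after this dose, so the error probably differs between groups in these younger animals too. A branched, nonvascular NG2+/Ki67+ cell remains unidentified until tested for Iba1.

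**What to change first:**
- Label Ki67, NG2 and Iba1 together in both groups.
- Examine each dividing nucleus at 0.5 µm confocal steps, requiring the marker to surround it.
- Assign Iba1+ cells to microglia or macrophages, whatever their NG2.
- Report nonvascular NG2+/Iba1− cells as presumptive OPCs, per cubic millimeter in each region.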